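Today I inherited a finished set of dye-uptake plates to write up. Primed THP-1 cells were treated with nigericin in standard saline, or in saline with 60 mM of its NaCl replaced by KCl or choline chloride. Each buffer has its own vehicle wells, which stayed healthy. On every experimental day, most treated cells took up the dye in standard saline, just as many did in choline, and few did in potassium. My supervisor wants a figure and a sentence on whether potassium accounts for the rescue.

Is one concentration enough for that sentence? It wouldn't be if the comparison buffers were rescuing the cells as well. That can happen when tens of millimolar sodium or choline chloride are added to an amoebic killing assay. Death falls close to the floor in every arm, and one has to titrate the salts to uncover any difference in potency.

These plates don't have that problem. Death in choline is as high as in standard saline, so the control is demonstrably inactive at the concentration used. It also has the same reduction in sodium as the potassium buffer, with matching chloride and nominal osmolarity. The difference I care about is already in plain view.

I'll do the ordinary analysis. I'll subtract each buffer's vehicle background, average replicate wells within each day, and report the paired difference between potassium and choline with its confidence interval. Standard saline goes beside them in the figure. My sentence will say that raised extracellular potassium selectively reduced nigericin-induced death under these conditions, consistent with a requirement for efflux. I see no reason to request more plates.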